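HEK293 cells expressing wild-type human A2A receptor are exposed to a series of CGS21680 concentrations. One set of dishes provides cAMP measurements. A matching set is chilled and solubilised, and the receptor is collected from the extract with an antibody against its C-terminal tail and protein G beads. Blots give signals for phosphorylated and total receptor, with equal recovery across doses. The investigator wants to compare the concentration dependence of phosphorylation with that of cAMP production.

In a simple model, occupancy is p = [A]/(KA + [A]), for agonist concentration [A] and dissociation constant KA. Fractional response is τp/(1 + τp), where τ combines receptor number and coupling efficiency. Hence EC50 = KA/(1 + τ).

A bulky cassette fused to the tail could lower τ, raising EC50 without altering antagonist affinity, which would favour N-terminal tagging. Here the receptor is wild type, and antibody and protein G arrive after signalling ends, so neither affects τ. Proceed normally: divide phosphorylated by total receptor, fit both concentration curves and compare their midpoints.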